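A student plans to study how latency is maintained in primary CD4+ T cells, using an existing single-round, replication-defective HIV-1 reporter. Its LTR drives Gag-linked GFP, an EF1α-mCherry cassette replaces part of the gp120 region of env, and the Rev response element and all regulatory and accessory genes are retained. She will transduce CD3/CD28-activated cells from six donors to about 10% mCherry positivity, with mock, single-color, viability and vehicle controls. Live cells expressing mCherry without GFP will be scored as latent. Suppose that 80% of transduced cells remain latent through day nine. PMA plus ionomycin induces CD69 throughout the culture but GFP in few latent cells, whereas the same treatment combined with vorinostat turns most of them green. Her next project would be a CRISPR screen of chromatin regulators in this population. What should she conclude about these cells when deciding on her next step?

A red cell without GFP shows that EF1α is active while little Gag is being made. The two colors face very different hurdles. mCherry needs only its own promoter, whereas Gag-linked GFP needs LTR transcription, enough Tat to amplify it, and enough Rev to export unspliced RNA.

Several simple explanations are unlikely. At 10% transduction, random infection gives about 95% of transduced cells a single provirus, so multiple copies hardly matter. Nine days of division should greatly dilute carried-over protein and unintegrated DNA. CD69 shows that stimulation reached the cells, and rescue with vorinostat shows that most reporters can still make GFP.

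Now consider the size of the silent population. Activated T cells are rich in the factors HIV needs, yet four in five proviruses stay dark, and few respond to strong restimulation. With six donors' cells and integrations scattered across many sites, such uniform behavior suggests something they all share, namely the construct.

A full EF1α promoter plus mCherry adds roughly 2 kb, and here it sits within the intron separating the coding exons of tat and rev, normally only about 2.3 kb long. That is a substantial alteration, bringing a strong promoter and possibly extra splice sites. It could interfere with LTR transcription or reduce correctly spliced tat and rev messages, even though both genes are retained. Results differ between labs, however, on whether a cassette in this position depletes Tat and Rev and creates artificial latency. Because Tat amplifies its own production and Rev must assemble in multiple copies, a modest shortfall could cause a steep fall in GFP.

Does vorinostat nevertheless prove ordinary chromatin latency? It does not, because any sufficient boost to transcription could lift a handicapped reporter over that threshold. Chromatin repression may be involved, but the cassette could have created the dependence on it. A screen could then return convincing hits that mainly explain this vector.

She should conclude that these cells carry inducible, GFP-silent reporters, with a substantial but unproven risk that the design causes their silence. Before screening, she should compare the same donors' cells using a matched vector without the cassette, measuring GFP-positive cells per integrated provirus under the same treatments. If the silence and vorinostat requirement persist, the screen is much better justified.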